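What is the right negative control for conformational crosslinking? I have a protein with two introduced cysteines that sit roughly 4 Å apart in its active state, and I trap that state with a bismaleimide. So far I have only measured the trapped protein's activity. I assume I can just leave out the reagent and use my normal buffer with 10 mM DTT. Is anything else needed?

Yes. Expect the reagent-free protein to act as though you had trapped it. Such close cysteines can bond directly, and 10 mM DTT may leave that disulfide intact, making you underestimate the effect of trapping.

Find your control by titration. Test fresh DTT at 0, 10, 25, 50, 100 and 150 mM on wild type, untreated mutant and mutant crosslinked immediately after reduction and reductant removal. DTT cannot cleave the bismaleimide, so a drop unique to untreated mutant signals a disulfide opening. If everything drops, suspect general inhibition.

Plot untreated activity divided by crosslinked activity, and adopt the smallest dose and incubation that reach the lower plateau. A reasonable, unvalidated guess is 100 mM for 30–60 minutes at pH 8 and room temperature. Leave that DTT in both assays, or the bond may return. A single-cysteine variant is the fallback if your assay objects.

Support for this comes from just one helicase, so check your protein: acid-quench, alkylate while denatured, and run a nonreducing gel against oxidized and reduced standards.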